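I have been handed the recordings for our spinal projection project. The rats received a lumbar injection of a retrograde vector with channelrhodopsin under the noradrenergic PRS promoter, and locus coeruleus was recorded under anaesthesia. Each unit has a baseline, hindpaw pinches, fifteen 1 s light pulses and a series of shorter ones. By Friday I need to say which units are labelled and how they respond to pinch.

What would a latency cutoff buy me? It guards against synaptic excitation, but driving these cells seems to inhibit untransduced neighbours. I will first confirm that our opsin stays within dopamine β-hydroxylase-positive cells, since the argument depends on that.

What would it cost? Passive charging gives latency = −τ ln(1 − ΔV/(IR)). Taking a 36 ms time constant, 220 MΩ resistance and 10 mV to threshold, I get 6 ms for 300 pA but 50 ms for 60 pA. Retrograde labelling gives small currents, so I could lose a third to a half of my responders.

I will therefore let the long pulses decide, pairing each count with the previous second. A consistent rise at p < 0.01 by paired permutation, with matching waveforms, earns a tag. Flat or inhibited units are untagged if neighbours show the light arrived. Only poor isolation, inconsistency or uncertain illumination makes a unit ambiguous. Timing gets reported but overturns nothing.

Other groups have had mixed results, so this might fail in our rats. I will request collision tests on slow responders next session.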